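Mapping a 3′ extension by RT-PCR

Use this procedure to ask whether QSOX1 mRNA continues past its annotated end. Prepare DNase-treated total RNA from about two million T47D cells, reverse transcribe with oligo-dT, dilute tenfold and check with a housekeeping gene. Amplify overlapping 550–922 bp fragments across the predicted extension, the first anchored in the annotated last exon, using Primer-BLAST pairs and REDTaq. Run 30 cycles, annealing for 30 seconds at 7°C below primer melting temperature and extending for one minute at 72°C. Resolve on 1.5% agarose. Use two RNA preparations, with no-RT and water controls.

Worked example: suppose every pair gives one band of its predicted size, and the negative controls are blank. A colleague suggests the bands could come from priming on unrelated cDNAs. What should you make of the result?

Consider what mispriming would require. Annealing at 7°C below the melting temperature can tolerate some mismatches, but an off-target product still needs two priming sites on the same cDNA, facing each other and close enough to amplify. Primer-BLAST screens against such pairs. Any product that escaped the screen would have no reason to match the intended length, so mispriming usually appears as extra bands, smears or bands of the wrong size.

One pair might give a misleading band of about the right size by chance. Here, every pair would have to do so independently, each matching its own prediction and producing nothing else. That is too unlikely to be a useful explanation.

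The blank no-RT controls exclude genomic DNA, which could otherwise give correctly sized products, and the blank water controls exclude contaminated reagents. The first fragment joins the annotated last exon to the downstream sequence, and the overlapping fragments carry that coverage across the predicted extension. Oligo-dT priming is consistent with a polyadenylated template, and the result holds in two RNA preparations.

Accept the bands as QSOX1 products. In T47D cells, at least some QSOX1 mRNA continues past its annotated end, with the extension reaching at least as far as the most distal primer.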